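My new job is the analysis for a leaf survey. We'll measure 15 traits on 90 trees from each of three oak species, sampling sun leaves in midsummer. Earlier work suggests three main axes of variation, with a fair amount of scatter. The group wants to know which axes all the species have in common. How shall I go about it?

This is a question about identity, asked of noisy samples. Summarize each sample alone and the summary inherits its quirks, along with an orientation that may mix general trends with private ones. Apparent differences come free with the procedure.

If I ran three PCAs, then, a leaf toughness axis common to all the oaks might appear in three versions, and I'd be inviting an evolutionary explanation for sampling error. I don't know how large the effect would be with our traits.

Still, separate PCAs often put exactly shared components below the usual congruence of .95, however favourably rotated, so I couldn't treat .89 as divergence. I'll standardize within species, make each species its own cluster, and fit a joint component model with zero, one, two and three specific components, forcing the remainder to have identical loadings. I'll keep the smallest interpretable number beyond which explained variance barely rises. The method is untested with so few groups, so before calling the remainder shared, I'll simulate data of our size, including a case with nothing shared, and check that it recovers the split.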